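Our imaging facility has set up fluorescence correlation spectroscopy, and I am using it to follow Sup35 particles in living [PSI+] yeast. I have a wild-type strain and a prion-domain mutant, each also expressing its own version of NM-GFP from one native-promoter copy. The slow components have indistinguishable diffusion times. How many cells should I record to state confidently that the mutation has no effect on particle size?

Best answer: No number of cells from these strains will establish that. You are timing mixed particles of Sup35 and NM-GFP. A co-expressed prion-domain fragment can make mutant and wild-type aggregates the same size, even with modest expression and the same mutation, so the null could be both reproducible and misleading.

Start away from the microscope. Compare the two genotypes with no reporter, at equal Sup35 abundance, by semi-denaturing agarose electrophoresis and anti-Sup35 blotting. That comparison tells you what the mutation does to polymer size.

For live measurements, build functional, full-length fluorescent Sup35 for each allele. GFP is bulky, so these need checking too. Put them on one gel with the reporter-free pair, and record diffusion only if any shift has the same direction and roughly the same magnitude.

The evidence for masking is narrow, and some mutants behave alike with or without a fragment. Your gel will show which applies. Until then, limit your statement to cells expressing NM-GFP and leave the mutation's own effect open.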